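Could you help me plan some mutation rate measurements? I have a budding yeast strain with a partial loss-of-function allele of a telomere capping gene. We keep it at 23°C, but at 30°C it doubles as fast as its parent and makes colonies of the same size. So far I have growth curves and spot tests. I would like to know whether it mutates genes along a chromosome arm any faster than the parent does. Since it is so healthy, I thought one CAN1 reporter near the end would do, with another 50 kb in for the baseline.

Move that baseline, because the rate at 50 kb could be about four times normal. Growth curves describe the typical cell. A minority can resect over 70 kb, survive, and supply most of your mutants, because single-stranded DNA is hypermutable.

The fold increase is roughly 1 + p(h − 1), where p is the fraction of surviving divisions exposing the reporter and h is its relative mutability when exposed. For illustration, p = 0.01 and h = 300 give fourfold.

1. Score Ddc1 foci at 30°C to look for uncapping.
2. Delete native CAN1 and insert it at about 30, 50, 70 and 100 kb in separate strains, in both backgrounds. Provisionally expect sevenfold, fourfold, twofold and no increase. The effect should vanish by about 90 kb.
3. Check the region for inverted repeats, which can fold back and cause rearrangements. Copies of about 300 bp can do so even 30 kb apart.
4. Maintain stocks at 23°C, grow at least twelve independent cultures per strain at 30°C, and select on canavanine at 23°C. Add cultures at 70 kb, where the effect is small.
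5. Solve μ = f/ln(Nμ) for each culture's rate μ, with f the mutant frequency and N the final cell number. Compare medians with 95% confidence intervals.
6. Where the reporter is distal to the last essential gene, link the strain's only functional ADE2 to it. On low adenine, white resistant colonies indicate mutation and red ones indicate arm loss.
7. Confirm single-strand exposure. Deleting REV3 should remove the excess. Ultraviolet light at about 45 J/m² should give double mutants in linked reporters specifically in the capping mutant, with changes at pyrimidines of the unresected strand.

The expected gradient rests on one allele and one arm, so let your own series set the boundary. It will show how far resection reaches in survivors, but not the typical tract length.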